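A hasty reader, seeing a response vanish when the gene regulator YAP is mutated to prevent binding to TEAD, would declare TEAD essential. Yet the mutation also weakens association with another partner, SRF, and in mammary cells depleting TEAD actually increases some of those responses.

Likewise, a mutation intended to stop the kinase BRAF from pairing also reduces its affinity for some inhibitors, probably through a linked change in shape. A lost drug response then overstates the need for pairing. Each experiment alters two things and counts only one.

Exercise.

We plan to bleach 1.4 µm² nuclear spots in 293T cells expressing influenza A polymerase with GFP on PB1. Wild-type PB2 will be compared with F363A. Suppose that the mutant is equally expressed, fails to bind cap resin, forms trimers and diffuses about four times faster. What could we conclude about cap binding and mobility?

Solution. These controls show that the intended contact is gone, but leave outside partners unexamined. The uncounted loss, corresponding to SRF or inhibitor binding, is association with RNA polymerase II (Pol II). F363A retains little despite normal assembly, which probably contributes to its speed. Concluding that caps slow the complex would be unjustified.

Purify both complexes through PB1 and compare endogenous serine-5-phosphorylated Pol II per complex across replicates. Include F404A, which preserves Pol II association and normal mobility. Laboratories disagree about its cap-dependent activity, so test your own construct for cap binding and cap-dependent transcription. Only if both are lost does its normal recovery indicate that cap binding is probably a minor influence on mobility.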